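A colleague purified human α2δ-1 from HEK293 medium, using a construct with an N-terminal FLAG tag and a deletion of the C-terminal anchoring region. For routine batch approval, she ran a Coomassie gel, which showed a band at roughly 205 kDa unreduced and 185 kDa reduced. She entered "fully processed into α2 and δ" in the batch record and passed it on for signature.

The entry should change before anyone signs. This kind of construct can drop that far while remaining mostly one chain, for reasons still unknown. Even a shift matching δ does not establish cleavage.

Ask whether the reduced main species keeps its C-terminus and its mass. Blot both lanes with a δ-specific antibody, keeping small products on the gel. FLAG cannot help, because it stays with the large band either way. Signal from δ at 185 kDa identifies uncleaved protein, and an accompanying faint band around 25 kDa suggests minor cleavage.

Next, hold aliquots overnight at 4 °C with and without 10 mM DTT, desalt, and run linear-mode MALDI-TOF in sinapinic acid. Cleaved protein should lose about 11 kDa plus glycans, whereas uncleaved protein should change by only about 0.1 kDa or less. If blot and masses conflict, repeat the reduction under denaturing conditions. Neither gives a precise cleaved fraction.

For now, record both apparent sizes and write, "Processing not established; probably mostly uncleaved, possibly with a small cleaved fraction."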